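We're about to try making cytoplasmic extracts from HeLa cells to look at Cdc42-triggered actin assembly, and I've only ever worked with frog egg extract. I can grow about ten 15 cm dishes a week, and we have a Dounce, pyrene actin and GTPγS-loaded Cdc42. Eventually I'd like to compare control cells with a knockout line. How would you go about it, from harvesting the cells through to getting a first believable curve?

Make it as concentrated as you can, aiming for at least 10 to 20 mg/ml, because dilution is your main handicap compared with egg extract. Ten nearly confluent dishes should yield a few hundred microliters.

Trypsinize, quench, wash twice in cold PBS and once in 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl2 and 1 mM EGTA. Resuspend in half to one pellet volume of that buffer with 1 mM DTT and protease inhibitors. Swell for 15 minutes on ice, then Dounce until about 80% stain with trypan blue. A 27-gauge needle wastes less if your Dounce is large.

Bring to 50 mM KCl and 1 mM ATP, then spin cold at 15,000 g for 15 minutes and 100,000 g for 45, avoiding the lipid layer. Use it fresh initially, and snap-freeze spare aliquots with 200 mM sucrose.

Run 50 µl reactions at 25 °C with at least half extract, creatine phosphate energy mix and 1.5 µM actin (30% pyrene). Once the baseline settles, add 0.1 to 1 µM Cdc42. Believe the rise if GDP-Cdc42 does little and 100 µM CK-666 suppresses it.

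If it's flat, test your Cdc42 in egg extract, since unprenylated bacterial protein often works poorly. Then add 100 nM VCA to the HeLa extract. A response suggests limiting N-WASP activation, so add PIP2 liposomes or N-WASP. For the knockout, compare three independent pairs of extracts at matched protein concentration.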